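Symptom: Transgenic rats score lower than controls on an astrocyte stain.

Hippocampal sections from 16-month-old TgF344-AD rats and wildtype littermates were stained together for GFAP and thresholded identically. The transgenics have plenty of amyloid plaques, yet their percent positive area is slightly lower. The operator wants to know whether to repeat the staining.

Remedy: Reanalyze before restaining. Astrocytes can gain GFAP around plaques while losing it elsewhere, so overall area can drop despite focal gliosis.

Filter the existing masks to keep only large connected objects. Start at 1400 µm², check on pilot images that clusters survive and most lone cells disappear, then fix the cutoff. For each subregion, report both total and retained area as percentages of region area. More clustered coverage with flat or reduced total coverage suggests focal astrogliosis.

Reports of this reversal are mixed and come from mice, so check your masks against the rat images.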